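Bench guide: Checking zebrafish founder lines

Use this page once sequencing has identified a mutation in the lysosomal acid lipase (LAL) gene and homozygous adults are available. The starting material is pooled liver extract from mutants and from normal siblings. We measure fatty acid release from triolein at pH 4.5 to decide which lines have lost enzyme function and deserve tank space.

1. Emulsify 300 µM triolein with 45 µM phospholipid, comprising three moles of phosphatidylcholine per mole of phosphatidylinositol. LAL depends on the latter's negative charge to work fully.
2. Never discard a line on results from phosphatidylcholine alone. That coating suits work on other acid lipases, which can make deficient liver look fully active.
3. Test the first extracts on both emulsions, because this warning rests on limited mouse evidence and fish may differ. If mutants fall further behind their siblings with phosphatidylinositol, the plain emulsion was understating the defect.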